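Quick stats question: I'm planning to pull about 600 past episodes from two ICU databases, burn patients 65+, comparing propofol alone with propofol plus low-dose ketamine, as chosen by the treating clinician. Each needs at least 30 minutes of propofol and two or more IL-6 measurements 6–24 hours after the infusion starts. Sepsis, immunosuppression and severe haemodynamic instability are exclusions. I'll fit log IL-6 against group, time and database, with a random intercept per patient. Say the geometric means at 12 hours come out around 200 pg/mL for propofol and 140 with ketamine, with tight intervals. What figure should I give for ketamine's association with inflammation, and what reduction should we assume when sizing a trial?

A model of log IL-6 gives a ratio of geometric means, adjusted only for the terms you put in it. Yours accounts for time, database and repeated sampling, but not for why a clinician added ketamine. In burns, that choice can depend on burn size, surgery, dressing changes and ventilation, all of which also track IL-6.

Those differences could easily be as large as your effect, since IL-6 varies severalfold with burn extent and time since injury. If ketamine goes to larger burns, a benefit could be hidden. If it goes to brief procedures while propofol alone goes to ventilated patients with inhalation injury, a benefit could appear from nothing. Your exclusions leave both possibilities open, and tight intervals don't help.

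So report a ratio of 0.70, or 30% lower IL-6, with its interval, as an association unadjusted for severity or indication. Then refit with pre-infusion IL-6 where available, burn area, inhalation injury, time since injury and reason for sedation.

I wouldn't assume 30% for the trial. Choose the smallest reduction worth detecting, and use your records to estimate the variability. As a rough illustration, with a natural-log SD of 1, 80% power and two-sided 5% significance, detecting 20% takes about 315 patients per arm, and 15% takes about 600. Assuming 30% would give only about 125 per arm, and could leave you badly underpowered.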